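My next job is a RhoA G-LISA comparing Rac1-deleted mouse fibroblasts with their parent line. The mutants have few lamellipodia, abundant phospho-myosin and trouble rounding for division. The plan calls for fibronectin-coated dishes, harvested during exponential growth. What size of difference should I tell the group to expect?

Each well will report one figure for several kinds of cell, and such figures understate whatever happens in just one kind. Total bending in a crawling worm can barely move while undulation rises and turning falls.

My components are cell cycle phases, and they needn't even oppose each other. Tripled activity in a tenth of the cells would give only 1.2-fold. I might therefore see almost nothing, even if RhoA causes the defect.

Rac1-null kidney collecting duct cells hide a G2-specific rise in this way. Whether fibroblasts do needs testing. I'll keep the asynchronous dishes and add double-thymidine G1/S and G2 fractions, piloting 9 µM RO-3306 for 16–20 hours for the latter. After checking enrichment by DNA content, I'll compare genotypes within each fraction.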